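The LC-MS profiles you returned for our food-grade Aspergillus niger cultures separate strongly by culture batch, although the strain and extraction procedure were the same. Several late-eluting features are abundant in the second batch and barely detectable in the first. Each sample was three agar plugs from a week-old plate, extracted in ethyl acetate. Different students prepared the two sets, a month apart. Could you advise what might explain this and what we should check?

My best guess is a difference in culture development. Late-eluting compounds are usually hydrophobic, and A. niger can make hydrophobic indoloterpenes when it forms sclerotia. Please check plates or photographs for firm, cream-coloured bodies and differences in sporulation, and compare medium lot, inoculum, light, sealing and plug position. Ask too whether either student added Triton X-100 to keep colonies compact, as it can induce sclerotia on media such as malt extract or Czapek yeast agar.

The other main candidate is contamination from plasticware or solvent, as ethyl acetate readily leaches additives. Extract uninoculated agar using each student's supplies. If the features appear there, switch to glass and fresh solvent.

Reinjecting both sets together with blanks will test for instrument drift, while accurate masses and MS/MS should help distinguish fungal metabolites from additives. If it remains unclear, have both students grow three plates from one spore stock and medium batch, then each extract plugs from all six.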